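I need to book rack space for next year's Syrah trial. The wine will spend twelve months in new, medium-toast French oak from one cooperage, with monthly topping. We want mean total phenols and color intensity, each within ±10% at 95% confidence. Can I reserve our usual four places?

You are relying on a few matched units to represent many, so it matters how each number is obtained. A small difference between larger readings can vary widely even when the units are much alike. This probably explains why total anthocyanins by sulfite bleaching, which subtracts resistant color from total pigment color, can have a coefficient of variation of 30–50% after a year and demand dozens of barrels.

Neither of your outcomes is such a remainder. Total phenols and color intensity typically vary by about 3% among barrels like yours. With four, the interval is 3.18 × 3%/√4, or about ±5%, comfortably inside your target. Reserve the four places, sample each barrel at twelve months, and report both means with their intervals.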